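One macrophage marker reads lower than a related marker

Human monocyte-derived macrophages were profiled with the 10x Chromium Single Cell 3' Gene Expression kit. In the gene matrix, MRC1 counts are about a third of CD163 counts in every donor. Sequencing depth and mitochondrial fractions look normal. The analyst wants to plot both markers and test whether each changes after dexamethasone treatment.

Proceed with the standard gene counts. A gap like this deserves a probe-level check in assays such as Flex, where a gene's probes can differ over a hundredfold and one may supply nearly the whole total. The 3' kit captures poly(A) RNA, so there are no gene-specific probes to inspect, drop, or average.

Normalize as usual for the plots. For testing, sum raw counts by donor and treatment, then fit a count model that accounts for donor. Different genes routinely give different counts, and this gap needs no correction.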